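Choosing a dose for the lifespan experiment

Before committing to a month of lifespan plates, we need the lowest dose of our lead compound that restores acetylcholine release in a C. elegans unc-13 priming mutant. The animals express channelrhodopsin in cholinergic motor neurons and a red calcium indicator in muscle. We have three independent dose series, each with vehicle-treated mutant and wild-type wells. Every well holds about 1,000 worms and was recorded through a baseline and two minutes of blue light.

1. Base the dose on signal decline. Priming mutants can peak normally, probably through increased muscle excitability, but fade early.
2. Subtract the blue-light offset and calculate N(t) = ΔF(t)/ΔF(peak), which separates shape from size.
3. Average N(t) over 90–120 seconds, where fatigue lowers it. This index is unvalidated, so confirm that fresh controls separate.
4. Calculate rescue as (treated mutant − vehicle mutant)/(vehicle wild type − vehicle mutant).
5. Choose the lowest dose reproducibly exceeding vehicle mutants by three standard deviations. Check peak size and timing, because weak or delayed responses can mimic rescue.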